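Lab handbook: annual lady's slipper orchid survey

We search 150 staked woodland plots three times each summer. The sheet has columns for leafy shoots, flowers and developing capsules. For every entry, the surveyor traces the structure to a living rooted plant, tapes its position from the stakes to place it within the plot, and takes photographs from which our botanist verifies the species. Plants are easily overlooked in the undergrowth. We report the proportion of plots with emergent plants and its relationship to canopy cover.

1. Ask whether an empty plot could produce an entry. That happens when surveys accept old remains, lookalikes or evidence from beyond the boundary, and it calls for grading observations and giving each sign its own true and false detection rates. Our entries are all verified living plants measured into the plot, so the ordinary analysis applies.

2. Collapse the three columns to one detection per plot and visit. Any of them establishes presence, so combining them introduces no false records.

3. Fit the standard occupancy model, with z ~ Bernoulli(ψ) for presence and y ~ Bernoulli(z·p) for detection. Let logit(ψ) depend on canopy cover. The repeated searches estimate p and correct for overlooked plants, which are the error we do have.

4. Let p vary with visit and undergrowth density, because flowering plants in the open are easier to spot. Otherwise, differences in visibility could be mistaken for habitat preference.

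5. Check the fit against simulated detection histories, since unexplained variation in detection can bias the estimate. Then report occupancy and the canopy effect with their intervals.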